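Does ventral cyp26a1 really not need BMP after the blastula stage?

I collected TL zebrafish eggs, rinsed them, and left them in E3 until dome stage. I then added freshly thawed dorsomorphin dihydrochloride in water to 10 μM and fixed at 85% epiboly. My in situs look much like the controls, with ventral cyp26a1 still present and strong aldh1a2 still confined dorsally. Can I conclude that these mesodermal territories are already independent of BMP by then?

You can't conclude that yet. It sounds as though the chorions were still on, and that is reported to weaken this exact treatment greatly, probably by limiting access. You may have a false negative. Repeat it with dechorionated embryos before increasing the dose, which would make off-target effects more likely.

At roughly 3 hours, swirl the embryos gently in 0.5 mg/mL pronase until chorions begin collapsing, then give three E3 rinses. Keep them submerged over thin 1% agarose and handle them with a wide, fire-polished glass pipette. At sphere to dome, put about 30 in 5 mL of E3 with 5 μL of 10 mM stock, and incubate at 28°C away from light.

By 85% epiboly, strong aldh1a2 should reach towards the ventral midline and ventral cyp26a1 should be gone. Don't count marginal or anterior neurectodermal cyp26a1 as failure, and don't expect every ventral fate to disappear.

This advice traces to one lab and hasn't been quantified, so split your next clutch four ways: intact or dechorionated, each with drug or water. That will show whether chorions explain your result.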